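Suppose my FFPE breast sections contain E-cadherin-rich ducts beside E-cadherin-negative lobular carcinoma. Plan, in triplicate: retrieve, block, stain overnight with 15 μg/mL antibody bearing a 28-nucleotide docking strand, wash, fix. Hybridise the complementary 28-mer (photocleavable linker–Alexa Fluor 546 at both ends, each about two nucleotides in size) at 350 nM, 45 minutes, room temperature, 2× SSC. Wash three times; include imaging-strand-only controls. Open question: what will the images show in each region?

Because your imaging strand covers the whole docking strand, one linker and dye will sit close to the antibody attachment point, where crowding might hinder pairing. But the duplex can nucleate anywhere along its length and zip up, and a small, flexibly attached end group would probably disturb only a terminal base pair or two. Even 24 to 26 paired bases would be very stable at room temperature in 2× SSC. You would need to lose something like half the duplex before retention became doubtful. At 350 nM, 45 minutes is also ample for hybridisation in a thin section.

The two dyes could in principle quench each other, but the rigid duplex holds them roughly 9 to 10 nm apart, too far for appreciable self-quenching. FFPE autofluorescence from red cells and elastic fibres may appear in this channel, but it will also appear in your controls and shouldn't resemble continuous epithelial cell outlines.

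Assuming the antibody is your anti-E-cadherin, expect bright Alexa Fluor 546 staining along the membranes of the ductal epithelium, giving a honeycomb pattern strongest at cell–cell contacts. The lobular carcinoma should lack that membrane staining and sit near background, although any trapped normal ducts will still light up. The imaging-strand-only controls should show little beyond autofluorescence in either region. The positive ducts will serve as an internal control, showing that the dark tumour reflects missing E-cadherin and that the staining worked.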